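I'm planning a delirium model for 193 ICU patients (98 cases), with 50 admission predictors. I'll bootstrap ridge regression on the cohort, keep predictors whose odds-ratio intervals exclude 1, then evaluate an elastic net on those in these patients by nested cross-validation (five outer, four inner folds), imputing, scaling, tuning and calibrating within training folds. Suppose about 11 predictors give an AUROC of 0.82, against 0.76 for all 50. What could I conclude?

At first sight, dropping 39 predictors removes noise and buys you 0.06 in AUROC, and the nested cross-validation seems to protect that comparison. But where do the 11 come from? The ridge screen uses the outcomes of all 193 patients, including everyone who later sits in a test fold. Predictors that track delirium by chance in this cohort get kept, then get credit for the same chance association at testing. Tuning and calibrating within folds can't undo that.

Could the bias be too small to matter? With 98 cases and 50 candidates, it could plausibly reach several hundredths, enough to explain the whole gap. It also favours only the reduced model, since the full model was never screened.

So you couldn't conclude that the smaller model is better, or that it achieves 0.82. The 0.76 is a fair, though imprecise, internal estimate for the full model. Repeat the bootstrap selection inside each outer training fold and compare both pipelines on identical, repeated splits before claiming any gain.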